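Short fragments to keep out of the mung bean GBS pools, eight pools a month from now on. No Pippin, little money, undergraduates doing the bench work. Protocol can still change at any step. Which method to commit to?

Commit to SPRI bead cleanups on the pooled library, once after ligation and again after PCR. They take about half an hour each, are easy to teach, and vary less between people than cutting gels. At eight pools a month, even commercial beads cost only a few dollars per pool.

Start at 0.8x, or 80 µL of beads per 100 µL of pool, which removes most material below about 200 bp. Test 0.7x, 0.8x and 0.9x on a ladder and a spare pool, then fix the ratio and recheck each new lot. PEG in rapid ligation buffers shifts the cutoff, so use ordinary ligase buffer or do a column cleanup first.

Give students fixed volumes. Have them warm and vortex the beads, wash twice with fresh 80% ethanol, elute before the pellet cracks, and save the supernatant until the pool passes QC. Check every pool on a 2% gel or fragment analyzer, and repeat the cleanup if a dimer band remains near 130 bp. Titrating adapters once and staying at 12 to 16 cycles will leave less to remove.

Keep gel excision as the rescue for a stubborn band close to your library size. A dominant band near 90 bp that is absent from blanks may come from mitochondrial DNA, as in common bean PstI libraries. If you see one, test a 0.5% Triton X-100 wash before nuclear lysis to deplete organelle DNA, and 72°C annealing, if your primers allow, to limit mispriming.

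Homemade beads only become worthwhile if your volume grows and someone can validate each batch.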